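**Scheduling AlF spectra**

Small fluorescence peaks can make healthy neurons look impaired. A newer calcium indicator responds more strongly than its predecessor to single spikes, yet gives smaller peaks during visual stimulation, probably partly because it fades faster. The old norms mislead.

Likewise, some RNA editors remove methyl marks far from their guide's binding site, but a trimmed enzyme can fail unless the guide covers the mark, possibly because it grips RNA weakly. Both expectations belong to a predecessor.

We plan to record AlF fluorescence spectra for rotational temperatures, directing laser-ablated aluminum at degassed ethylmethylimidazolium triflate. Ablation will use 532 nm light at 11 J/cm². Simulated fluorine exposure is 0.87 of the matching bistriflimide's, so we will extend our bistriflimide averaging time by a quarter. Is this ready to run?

Here bistriflimide is the predecessor, and its yield per exposed fluorine is the inherited norm. The spectra would be lost in noise: despite similarly exposed CF₃ groups, triflate gives only about 0.07 of the signal, probably through competing reactions or AlF loss. Schedule from each anion's measured response.

1. Start with a signal ratio r of 0.07, and confirm it locally.
2. Raise the fluence to about 42 J/cm².
3. Alternate with bistriflimide at that fluence.
4. Multiply the reference averaging time by 1/r (about 14) if signal shot noise dominates, or by 1/r² (about 200) if background does.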